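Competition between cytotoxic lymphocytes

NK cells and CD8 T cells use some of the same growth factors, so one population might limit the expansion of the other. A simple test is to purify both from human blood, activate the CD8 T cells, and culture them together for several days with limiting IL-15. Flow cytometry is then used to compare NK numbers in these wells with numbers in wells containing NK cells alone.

Human NK cells cultured with activated CD4 T cells acquire CD3 from them, so a CD3−CD56+ gate loses roughly 5–40% of the NK cells. Acquisition from CD8 T cells is untested and should be treated as possible. Here it would mimic competition by lowering the count only in mixed wells. Therefore, label the NK cells before mixing, using 5 µM CFSE for 10 minutes at room temperature, and wash. In both conditions, count live, CFSE-positive singlets, allowing for dye dilution, and record CD3 without excluding on it.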